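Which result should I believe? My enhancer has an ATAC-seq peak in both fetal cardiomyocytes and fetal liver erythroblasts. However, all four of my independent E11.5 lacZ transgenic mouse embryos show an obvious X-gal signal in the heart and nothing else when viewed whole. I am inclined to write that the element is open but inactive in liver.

Section those embryos through heart and liver before writing "inactive". A heart-positive, liver-accessible enhancer is the first kind to check. Even obvious-looking patterns can omit liver signal, probably because it is obscured by the liver's own colour and the heart just above.

Insist on xylene-free embedding, as xylene can wash out the precipitate. Examine 5 µm sections without counterstain, checking that cardiac blue remains and looking closely at sinusoidal erythroblasts. Call liver activity if three embryos each show cellular stain on at least two sections. The peak itself only tells you where to look.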